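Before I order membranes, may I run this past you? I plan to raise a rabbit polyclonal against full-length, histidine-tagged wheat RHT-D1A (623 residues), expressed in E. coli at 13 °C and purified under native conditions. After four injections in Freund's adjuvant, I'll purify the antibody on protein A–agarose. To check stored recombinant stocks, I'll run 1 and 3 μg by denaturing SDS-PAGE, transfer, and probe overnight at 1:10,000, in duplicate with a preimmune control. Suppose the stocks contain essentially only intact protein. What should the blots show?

I start with what makes a band, which is rabbit IgG binding to something on the membrane. Since the immunogen was native, could SDS destroy the epitopes? Some will go, but nearly all would have to be conformational for the blot to fail. A 623-residue protein emulsified in Freund's adjuvant should elicit plenty of antibodies to linear stretches, especially with DELLA's flexible N-terminal region. The blot won't establish binding to folded protein, but I don't need that to check whether the chains are intact.

Next I ask what else could light up. The rabbit may respond to the tag and to traces of E. coli protein, and the preimmune control won't exclude either. Tag antibodies would simply mark the same band. Contaminants or fragments could appear because 1–3 μg is a heavy western load, but in essentially pure, intact stocks they should be minor. If the stocks had degraded, I would instead see a weakened main band with substantial smaller bands or a smear. Saturation could blur that distinction, so I would take short exposures.

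I expect one dominant, strong band at roughly 65–70 kDa in both lanes and both duplicates, with the preimmune blot essentially blank at that position. The 3 μg band should be broader or darker, though probably not threefold stronger, and faint extras on long exposure wouldn't indicate meaningful degradation. I would order the membranes, and add a lane with about 50–100 ng if the signal saturates. The result would support intact stocks without showing that they remain folded or active.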